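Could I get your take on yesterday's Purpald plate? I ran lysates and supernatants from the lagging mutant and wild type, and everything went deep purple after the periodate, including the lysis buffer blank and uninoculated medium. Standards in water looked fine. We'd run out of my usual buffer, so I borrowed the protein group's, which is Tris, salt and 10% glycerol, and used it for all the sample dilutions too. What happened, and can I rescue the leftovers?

The glycerol is almost certainly responsible. Periodate cleaves it into formaldehyde, which reacts with the Purpald still in the well. At 10%, glycerol is over 1 M, so even a small carryover swamps a micromolar assay. Everything diluted in that buffer went purple, while the water standards escaped. To confirm, run water, the borrowed buffer and medium that never touched it. If that medium also turns purple, check it for sugars or polyols.

Yesterday's readings cannot be recovered by blank subtraction, but the leftovers may be usable.

1. Undiluted supernatants are your best material. Rerun them with Purpald, diluting in water and making standards in clean medium.

2. For lysates and anything already diluted, switch to the Nash assay, which uses no periodate. Remove protein with cold TCA at 5% final, spin, and bring the supernatant to about pH 6. Mix 1:1 with 2 M ammonium acetate, 50 mM acetic acid and 20 mM acetylacetone, heat sealed at 60 °C for 10 minutes, and read at 412 nm.

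3. Make the Nash standards, roughly 0 to 200 µM, in the same proportion of borrowed buffer and process them identically. Tris binds formaldehyde, and glycerol can carry aldehyde impurities.

4. Before committing everything, spike one aliquot with 50 µM formaldehyde. Recovery of around 80 to 120% is reassuring, although it cannot reveal losses during storage. If the signal is too weak, try DNPH derivatization with HPLC, or regrow.

Don't try dialysis or desalting, since the formaldehyde will leave with the glycerol. I would treat any rescued lysate values as provisional, because enzymes and Tris have both had time to act.

For the repeat, lyse cold in 50 mM phosphate at about pH 7, deproteinize promptly and assay the same day. Collect supernatants, pellets and viable counts during the mutant's lag as well as after growth starts, since a formaldehyde spike may be gone by then. The lysates are worth repeating even if the supernatants look convincing, because a lagging mutant can release extra formaldehyde while its internal level stays normal.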